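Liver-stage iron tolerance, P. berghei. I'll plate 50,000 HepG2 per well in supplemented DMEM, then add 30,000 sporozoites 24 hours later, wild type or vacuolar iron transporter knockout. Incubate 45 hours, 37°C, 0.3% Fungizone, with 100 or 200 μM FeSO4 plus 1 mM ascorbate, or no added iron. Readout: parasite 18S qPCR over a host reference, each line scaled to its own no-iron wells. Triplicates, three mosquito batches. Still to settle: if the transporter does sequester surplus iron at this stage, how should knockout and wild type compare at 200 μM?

If the transporter moves surplus ferrous iron out of the parasite's cytosol, the knockout should suffer more as iron rises. Scaling each line to its own no-iron wells removes baseline differences in infectivity and growth, leaving that extra sensitivity. So I ask what could give me a wrong answer while those wells looked normal.

My first thought is host injury, since iron with ascorbate generates oxidants, and a parasite-to-host ratio can conceal cell loss. Both lines occupy the same cells in the same medium, though, so moderate toxicity should lower both. It would have to push both loads near the floor to erase the comparison, which seems unlikely for HepG2 at this dose in serum-containing medium. The raw host reference Ct values would reveal losses that large.

The step I cannot see is whether extra iron reaches the parasite, because some will oxidise in the medium and some will be stored in host ferritin. That could produce a false negative, but the buffering would have to be nearly complete. Here 200 μM far exceeds the binding capacity of the medium's transferrin, ascorbate favours ferrous uptake early on, and HepG2 cells readily import non-transferrin iron. I would expect buffering to soften the difference without removing it.

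If the transporter sequesters surplus iron at this stage, I expect the knockout to retain a smaller fraction of its own no-iron 18S signal than wild type at 200 μM, probably with a smaller gap at 100 μM. Wild type may hold steady or decline too, so the informative result is a scaled knockout-to-wild-type ratio below one. I can predict that direction but not its size, and the lower load could reflect fewer parasites, smaller ones or both.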